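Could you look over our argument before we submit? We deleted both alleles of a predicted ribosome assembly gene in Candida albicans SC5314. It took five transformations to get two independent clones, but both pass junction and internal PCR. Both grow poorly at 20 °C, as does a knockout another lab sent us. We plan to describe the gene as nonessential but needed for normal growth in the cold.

Hold both claims. SC5314 is heterozygous, and your deletion may spare only cells that have become homozygous over much of a chromosome. Such clones could all pass PCR and behave alike.

Sequence all three knockouts, their immediate parents and control edits made the same way. Map alternate/total reads genome-wide at each parent's heterozygous positions. Long runs near 0 or 1 reveal lost heterozygosity, and their absence from controls suggests selection.

If every knockout has them, leave essentiality unresolved and treat cold sensitivity as confounded. Then shut off a covering copy in a verified heterozygous background and sequence any survivors.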